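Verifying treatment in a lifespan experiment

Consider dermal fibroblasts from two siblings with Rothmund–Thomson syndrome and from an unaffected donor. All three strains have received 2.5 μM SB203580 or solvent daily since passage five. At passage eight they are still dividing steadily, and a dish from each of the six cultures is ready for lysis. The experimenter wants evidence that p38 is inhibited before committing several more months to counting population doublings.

Probe all six lysates for total MK2, and look for the loss of its upper band in each treated culture. MK2 is phosphorylated directly by p38, and its activated form migrates more slowly. A successful treatment therefore turns the doublet of the solvent lane into a lone lower band.

Run the gel far enough to separate bands near 45–50 kDa, and choose a loading control that lies elsewhere. Lysate from cells exposed to 30 μM anisomycin for 45 minutes marks the activated position, and phosphatase treatment shows whether the band is a phosphorylated form or an isoform. Draw no conclusion unless the solvent lane has both bands.

The more familiar marker, phospho-HSP27 (Ser82), could fall in the unaffected donor's cells yet hold steady in the siblings' cells despite effective inhibition. Another kinase is the likely reason, so the signal does not justify a higher dose. How widely this occurs among patients is uncertain. Blotting spare lysate for phosphorylated and total HSP27 will show whether it applies to these siblings.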